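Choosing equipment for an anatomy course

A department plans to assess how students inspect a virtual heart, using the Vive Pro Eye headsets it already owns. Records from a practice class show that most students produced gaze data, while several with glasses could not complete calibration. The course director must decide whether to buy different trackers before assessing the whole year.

Recommending replacement now could condemn usable equipment. Frames can press the headset's rubber flaps over its infrared illuminators, even while the display looks normal. Retest first. Warm the headset until nothing fogs during wear, fold the lower flaps away from the lenses at each fitting, and calibrate with glasses on. After any failure, remove, check, and refit. This generally works, although the evidence is informal, so base the purchase on the failures that remain. Glasses still reduce accuracy and precision, so also verify that wearers' gaze distinguishes adjacent heart structures.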